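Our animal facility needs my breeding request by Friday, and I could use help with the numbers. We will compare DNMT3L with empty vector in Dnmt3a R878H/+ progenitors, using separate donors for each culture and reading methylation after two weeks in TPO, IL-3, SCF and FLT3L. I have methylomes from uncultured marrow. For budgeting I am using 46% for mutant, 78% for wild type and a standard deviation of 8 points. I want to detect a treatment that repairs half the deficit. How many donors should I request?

Plan on about 17 mutant donors per arm until you have a pilot. The number depends mainly on where your empty-vector cells finish, which will probably be well above 46%. Heterozygous cells have residual DNMT3A activity and regain methylation during expansion, apparently because these conditions keep the enzyme plentiful.

1. Fix your regions now from the uncultured mutant and wild-type methylomes, and use that set for every culture. Call their means M and W.

2. While the colony grows, take a few empty-vector cultures through the entire two weeks. Calculate f = (pilot mean − M)/(W − M), and check your standard deviation too.

3. Forecast the control as C = M + f(W − M). For Friday, an f of 0.25 to 0.5 puts C between 54% and 62%. Budget for 62%. That range is only a planning guess, as the rise has had little replication.

4. Work out the effect. Full rescue offers W − C, or 16 points, so repairing half of what remains offers 8. Your uncultured values would have suggested 16 for the same goal.

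5. For 80% power at a two-sided 5% level, donors per arm are roughly 16 × (SD/effect)². That gives 16, plus one as a small-sample allowance. The same formula with an unmoving control gives just four, which would leave you badly underpowered.

6. Request extra animals for a wild-type DNMT3A positive control, which should approach W, and some Dnmt3a-null donors to receive both empty vector and DNMT3L. Neither null arm should move much, since DNMT3L acts through DNMT3A. If null controls rise, inspect coverage across the deleted exons for cells that escaped deletion.

7. At the end, report (treated − C)/(W − C), replacing the forecast with the control harvested alongside the treated cells.

If the pilot shows less drift, you can reduce the request.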